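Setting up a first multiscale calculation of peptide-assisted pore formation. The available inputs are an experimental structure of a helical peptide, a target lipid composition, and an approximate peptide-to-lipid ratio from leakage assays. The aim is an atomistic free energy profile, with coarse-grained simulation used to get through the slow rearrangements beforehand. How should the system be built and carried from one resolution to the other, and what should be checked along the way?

I'd equilibrate peptides around a held-open pore in Martini, backmap to CHARMM36m, and run umbrella sampling along a pore coordinate. Settle the peptide conformation first, because Martini fixes secondary structure and short atomistic windows rarely undo it.

1. Check the structure's experimental conditions, termini and protonation. Simulate one peptide atomistically on your bilayer for about 1 µs, compare with CD if available, and set the Martini secondary structure explicitly for the pore-bound state. In Martini 2, if experiments indicate membrane-spanning helices, assign a continuous helix even across a kink, unless there's evidence of a sharp bend within pores. A hinge can trap U-shaped peptides that survive backmapping and raise the pore free energy. This may not hold for every system, so check with a separate hinged model if you can afford it.

2. Build 300 to 500 lipids with insane, adding 150 mM salt and at least 2 nm of water beyond the peptides on each side. Start with four to eight copies, remembering that leakage assays usually give total rather than bound peptide per lipid.

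3. Use Martini 2.2 for comparison with earlier pore work, or Martini 3 if excessive aggregation is a concern. Hold a pore open with a cylindrical flat-bottomed restraint on the lipid tails, and run three independent starts for 5 to 10 µs at 20 fs, until peptide occupancy and tilt settle.

4. Generate configurations from intact membrane to open pore. The Hub and Awasthi chain coordinate is a good choice for nucleation, though it needs a modified GROMACS or a PLUMED implementation. Use its extension if you also need pore expansion.

5. Convert with backward or CG2AT, minimize, and release restraints over several nanoseconds. Check chirality, cis peptide bonds and lipid tails threaded through rings. Count spanning and U-shaped peptides in the pore before and after conversion.

6. Run about 25 to 30 windows for 100 to 200 ns each initially, discard the drifting portion and combine with WHAM. Check histogram overlap and add windows at gaps.

7. Compare opening with closing, and compare independent coarse-grained starts. Flatness with time alone can hide trapped peptides. If profiles disagree, extend the windows or add exchange between them.

Run the bare membrane through the same pipeline first. It exposes problems cheaply, and the change caused by the peptide is usually more reliable than the absolute free energy.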